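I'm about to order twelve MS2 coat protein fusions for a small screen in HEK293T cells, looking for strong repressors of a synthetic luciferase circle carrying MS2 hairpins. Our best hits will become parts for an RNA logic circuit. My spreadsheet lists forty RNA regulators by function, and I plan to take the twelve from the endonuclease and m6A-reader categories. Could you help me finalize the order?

Your two categories leave out every deadenylation and decapping factor. That seems sensible for a target without a tail or cap, but tethered CNOT7 or DCP1A lowers a synthetic circle's luciferase output more than tenfold in cultured human cells. CNOT7 represses even when catalytically inactive, so annotated activity is a poor filter. Put those two at the top of the order, keep YTHDF2, and reserve a slot for a Flag control. Screen all twelve on your circle with and without hairpins, and build the circuit from the strongest hairpin-dependent repressors.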